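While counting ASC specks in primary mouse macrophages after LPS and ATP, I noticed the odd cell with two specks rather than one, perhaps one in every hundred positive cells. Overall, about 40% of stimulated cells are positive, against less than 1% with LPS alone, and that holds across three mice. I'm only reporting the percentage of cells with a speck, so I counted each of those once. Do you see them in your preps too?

An occasional cell with two specks is normal in primary macrophages, and counting it once is right for the percentage of positive cells. I don't have preps of my own, but one in a hundred wouldn't worry me. One speck usually soaks up nearly all the ASC, though sometimes two nucleate together, or the cell is binucleate, overlaps a neighbour or has swallowed a released speck.

With 40% against less than 1% across three mice, your result looks sound. Just write "cells containing at least one ASC speck" in the methods and carry on.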